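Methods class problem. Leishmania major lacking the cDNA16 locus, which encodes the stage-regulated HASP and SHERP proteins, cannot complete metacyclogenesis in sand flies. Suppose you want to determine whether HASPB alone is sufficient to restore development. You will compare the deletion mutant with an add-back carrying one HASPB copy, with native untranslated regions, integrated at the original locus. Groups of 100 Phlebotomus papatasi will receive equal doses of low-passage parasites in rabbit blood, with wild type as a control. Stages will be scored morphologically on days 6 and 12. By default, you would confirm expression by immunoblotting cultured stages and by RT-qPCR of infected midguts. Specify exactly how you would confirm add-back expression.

I need the expression check most if the add-back fails to rescue, because I can call HASPB insufficient only if the protein was present where and when it was needed. A single copy at the native locus avoids episome loss and gross overexpression, while low passage and the wild-type control address general loss of fly competence.

An immunoblot of cultured stages shows that the construct can make protein. Using it as a proxy assumes that culture and midgut induce the gene in the same way. Their differentiation signals differ, though, and this copy has been removed from its normal array of neighbors. Native untranslated regions help, but do not guarantee that its regulation survives in the fly.

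Would midgut RT-qPCR close the gap? Only if RNA predicts protein. Leishmania transcribes polycistronically and regulates expression largely through RNA stability, translation and protein turnover. Both default tests could therefore pass while parasites in the fly contain little HASPB. I need to measure protein in those parasites, preferably cell by cell, since a pooled gut blot confounds expression with parasite load and stage composition.

I would keep the culture blot to validate the clone and replace RT-qPCR with anti-HASPB immunofluorescence on fixed, permeabilized midgut smears from the day 6 and day 12 dissections. I would sample about ten infected flies per line per day, image at identical settings and record intensity alongside morphological stage, treating flies as replicates. The deletion mutant sets background and wild type sets the expected level. Comparisons must be stage-matched, because arrested parasites might lack HASPB simply through never reaching the stage that makes it.

Rescue with detectable protein would support sufficiency, and arrest despite wild-type levels in a normally expressing stage would argue against it. Arrest without protein would leave the question open. The default checks could mistake that last outcome for insufficiency, so I would accept expression as confirmed only on seeing HASPB protein in fly-derived parasites.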